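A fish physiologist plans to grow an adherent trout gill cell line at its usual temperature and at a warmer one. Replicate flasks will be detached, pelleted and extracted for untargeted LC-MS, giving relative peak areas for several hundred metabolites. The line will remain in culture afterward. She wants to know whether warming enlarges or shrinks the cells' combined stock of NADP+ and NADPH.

Start from how a reported value arises. For each form,

reported value = amount per living cell × cell number × harvest factor × extraction recovery × instrument response ÷ normalizer.

A warm-to-control ratio equals the true ratio per cell only if the remaining terms cancel. Replication reduces scatter, but leaves any systematic difference between groups intact. Untargeted metabolomics can in fact reverse the direction of an NADP pool change. That is known from a single case in cultured cancer cells, so gill cells need their own check.

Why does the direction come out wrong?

The cause is unknown. General-purpose extraction might fail to preserve these labile cofactors, or harvesting might shift the pool differently in each group. Differences in comparator or normalization also remain possible. We therefore address the terms together.

1. Inspect related metabolites. Falling nicotinamide riboside beside rising NADP is a warning, but remeasure regardless.
2. Old extracts retain their harvest and extraction history, so grow both groups afresh. Five replicates each is workable.
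3. To limit harvest changes, wash twice with PBS, without trypsinizing. Quench on dry ice with acidified 2:2:1 acetonitrile:methanol:water containing 15N5-ADP as internal standard.
4. Acid degrades NADPH, so promptly reach pH 8 with 2 M ammonium bicarbonate, using 3 volumes per 22 of extract. Freeze-thaw and sonicate three times, then centrifuge, keeping extracts on ice.
5. To account for instrument response, quantify each form by targeted LC-MS against its calibration curve. Calculate pool = (NADP+ + NADPH) ÷ cell number, and express the panel per cell too.
6. If the assays conflict, trace [1,2-13C]glucose for evidence on pentose phosphate NADPH production, which is not pool size. Spike both groups with each form at extraction to test recovery, although this cannot reveal harvest changes.

Report a direction that both assays share. Otherwise, report the targeted result and the discrepancy, unless unequal recovery could explain that result, in which case claim neither direction.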